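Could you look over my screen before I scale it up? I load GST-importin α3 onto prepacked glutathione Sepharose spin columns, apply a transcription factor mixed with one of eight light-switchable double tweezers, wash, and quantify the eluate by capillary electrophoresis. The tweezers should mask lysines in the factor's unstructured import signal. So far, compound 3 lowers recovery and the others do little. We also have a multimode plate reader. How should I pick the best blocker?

Hold off on choosing compound 3. Your columns contain the same resin as a batch pull-down, and divalent, photoswitch-linked tweezers can stick to it. That can deplete free compound or tether prey to the column, so compound 3 may simply stick least. Run prey and each compound through bait-free columns. Lasting yellow colour or extra prey retention disqualifies the column assay for that compound, which may still inhibit well.

Move the comparison to your reader, provided it has polarisation optics.

1. Order a Cy5-labelled peptide spanning the signal.
2. Preincubate it at 50 nM in PBS with each compound at 20 µM, if soluble, or with solvent.
3. Add an importin dilution series, keeping peptide and compound equal across wells. Importin comes last because tweezers may not displace a tight complex.
4. Read anisotropy at a standard time, and reread for drift.
5. Fit the quadratic binding equation and rank by apparent KD divided by solvent KD.

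Record total intensity, include free-dye wells and check for aggregation. Treat compounds with overlapping confidence intervals as tied.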